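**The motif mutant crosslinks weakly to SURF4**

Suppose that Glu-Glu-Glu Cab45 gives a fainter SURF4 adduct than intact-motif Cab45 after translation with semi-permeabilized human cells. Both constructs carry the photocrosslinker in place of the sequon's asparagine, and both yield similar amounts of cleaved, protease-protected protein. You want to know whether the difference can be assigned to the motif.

Unequal glycosylation matters when the sequon is intact. In vitro, Glu-Glu-Glu then costs Cab45 its glycan without stopping cleavage. Because outcomes depend on the lab and the acidic mutant, such pairs need a PNGase F check and, unless the glycan persists, a shared glycan-free background.

Here, the crosslinker has replaced the acceptor asparagine in both proteins, so neither can carry that glycan. No digest or extra construct is needed. Normalize each adduct to its protected input, compare them directly, and attribute a reproducible decrease to the motif change.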